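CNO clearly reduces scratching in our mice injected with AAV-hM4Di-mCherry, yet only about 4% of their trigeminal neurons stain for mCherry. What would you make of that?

My best bet is that 4% is an undercount, but I wouldn't credit the effect to hM4Di until you have shown that CNO does nothing in mice without it.

The hM4Di-mCherry fusion sits in membranes and axons, so cell bodies can be too faint to score, even with antibodies, despite functional expression. Recount by RNAscope for mCherry, which doesn't depend on protein abundance, calling neurons positive above the mean plus two standard deviations of negative-control probe sections. To see whether staining really misses cells, try a validated anti-RFP with tyramide amplification on neighbouring sections, alongside an uninjected ganglion. If the virus is Cre-dependent, also probe injected Cre-negative mice, since uninjected tissue can't reveal leak.

The main alternative is that CNO, through conversion to clozapine, reduces scratching by itself, particularly at 5 to 10 mg/kg. The deciding experiment is CNO versus vehicle in hM4Di and mCherry-only mice, scored blind, with locomotion measured. Use 1 to 3 mg/kg, and if controls also respond, try deschloroclozapine at 0.1 mg/kg with the same controls.

The 4% could also be both accurate and sufficient. Itch neurons are a small population, and only a fraction of the ganglion supplies the test site. Retrogradely label from that skin with CTB or Fast Blue and count mCherry among the traced cells, ideally with Mrgpra3 and Nppb probes.

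Finally, check the brainstem and upper cervical DRGs for labelled cell bodies, since the virus may be acting elsewhere. Fibres in the spinal trigeminal nucleus are expected. If a small local dose of CNO in the skin reproduces the effect, while the same dose at a distant site doesn't, that points to the afferents.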